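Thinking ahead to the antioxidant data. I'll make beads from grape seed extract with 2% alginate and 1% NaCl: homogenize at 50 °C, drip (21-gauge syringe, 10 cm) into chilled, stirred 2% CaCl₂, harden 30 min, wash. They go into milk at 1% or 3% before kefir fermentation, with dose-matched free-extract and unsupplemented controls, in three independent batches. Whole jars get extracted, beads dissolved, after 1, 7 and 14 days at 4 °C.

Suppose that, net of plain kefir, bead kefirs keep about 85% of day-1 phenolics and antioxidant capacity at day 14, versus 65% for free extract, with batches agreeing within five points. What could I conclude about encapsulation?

Let's start with what we're measuring. We extract whole jars and dissolve the beads, so phenolics count whether they stayed inside or leaked out. Subtracting plain kefir removes the milk and culture background, and dividing by day 1 takes out earlier losses, including leaching into the calcium bath. We're left with a 15% storage loss against 35%.

Could uneven bead size confound that? Smaller beads release faster, but dripping from one needle at a fixed height usually gives fairly similar drops, and each jar averages over many beads. Release alone can't change a whole-jar total, either. Size could alter how much protection we get, but that is part of the encapsulation effect, and batches agreeing within five points leave a twenty-point gap well clear of preparation variability.

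Next we ask what "lost" means. Grape seed proanthocyanidins bind casein, so some of the free extract's decline could be poorer recovery rather than destruction. Much of that binding is fast and should already be in our day-1 baseline, after fermentation. To explain the whole gap, it would have to hide another fifth of that baseline during cold storage. Some contribution is plausible, but that affects how the beads help, and the comparison still holds.

So we could conclude that encapsulation improved retention of extractable phenolics and antioxidant capacity between days 1 and 14 at 4 °C, by about twenty percentage points, cutting the loss by more than half. That supports better storage stability in this kefir, with protection during fermentation or digestion being separate questions.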